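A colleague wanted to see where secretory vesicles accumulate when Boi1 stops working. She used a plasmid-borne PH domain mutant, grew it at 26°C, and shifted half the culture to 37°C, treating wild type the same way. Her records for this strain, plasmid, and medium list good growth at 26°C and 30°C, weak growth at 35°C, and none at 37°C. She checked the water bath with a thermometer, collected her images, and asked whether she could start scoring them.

She can go ahead. A single warm temperature is risky when screening new mutants or classifying an allele whose intermediate growth is unknown. Some Boi1 mutants altered near the lipid pocket fail at 35°C but recover at 37°C, possibly because heat raises PI(4,5)P2. Shifting one of those to 37°C could leave the protein working when the experimenter believes it is off.

Her records rule that concern out. This very construct has been tested at all four temperatures in the same strain and medium, and it grows worst at 37°C, with no recovery. That makes 37°C the right restrictive temperature, and another imaging session at 35°C is unnecessary.

She should score the images in the ordinary way. That means hiding the sample labels, applying the same criteria for vesicle accumulation to all four samples, and comparing mutant with wild type at each temperature. The 26°C pair shows any defect present before the shift, and the warmed wild type shows what heat alone does. She can then report the difference as the mutant's phenotype at 37°C.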